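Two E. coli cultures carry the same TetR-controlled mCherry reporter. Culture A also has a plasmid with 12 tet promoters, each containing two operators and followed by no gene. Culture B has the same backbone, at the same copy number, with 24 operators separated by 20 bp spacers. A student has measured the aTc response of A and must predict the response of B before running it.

**1. How should B differ from A?**

B should have more uninduced mCherry, lower fold induction and a midpoint at less aTc. Counting 24 operators in each suggests a tie, but bare operators take up TetR more effectively than those in intact promoters. Less repressor remains to silence B's reporter.

**2. Why might A's promoters matter when they have no gene to express?**

RNA polymerase can still initiate there, and initiation may hinder TetR binding. This remains a hypothesis, since operator spacing also differs. The evidence supports an expected direction but supplies no general multiplier.

**3. How can the student check the prediction and make B behave like A?**

She should titrate both beside an empty-backbone control, adding zero aTc and extra low doses. She then fits f(I) = αk + kIⁿ/(Kⁿ + Iⁿ) against dose I to obtain leak αk, amplitude k, midpoint K and steepness n. Repeating this with shorter bare arrays, such as 6, 12 and 18 sites, lets her find the closest match to A in midpoint, leak and fold induction, which is 1 + 1/α.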